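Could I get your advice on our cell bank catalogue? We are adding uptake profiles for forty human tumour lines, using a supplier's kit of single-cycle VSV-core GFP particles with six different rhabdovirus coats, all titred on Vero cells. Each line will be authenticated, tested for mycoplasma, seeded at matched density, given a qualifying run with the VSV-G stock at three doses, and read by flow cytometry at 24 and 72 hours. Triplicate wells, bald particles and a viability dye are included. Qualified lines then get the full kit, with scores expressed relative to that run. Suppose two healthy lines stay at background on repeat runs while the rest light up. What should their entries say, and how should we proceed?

A dark well can mean more than failed uptake, because the VSV core has to transcribe and amplify its genome before you see GFP. A line with a standing antiviral state could admit particles normally and still read as background. The VSV-G stock also has two roles: it is your test of whether a line can be assayed, but it is itself a coat with particular entry requirements, including LDL receptor family members. Your qualifying rule therefore risks excluding lines that resist this coat and accept others, which would be among the most useful in the catalogue.

The mundane explanations fit poorly. A dead stock would not light up thirty-eight lines, and authentication, mycoplasma testing and matched seeding cover the obvious culture problems. Slow expression should show by 72 hours. The core's matrix protein can kill infected cells, but the early reading and viability dye make hidden losses unlikely. Vero titres may overstate the effective dose in cells with intact interferon responses, which again leaves entry and later restriction unresolved.

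I suspect restriction after entry is somewhat likelier, since VSV-G enters so many cell types, but repeating the same run cannot tell you. The other five coats can help because they deliver the same core. A clear signal with any of them would show that the line supports expression and point to a VSV-G entry defect. Six negatives would remain ambiguous, as these coats share a dependence on acidified endosomes.

For now, enter both as "No GFP above background with VSV-G particles at the doses tested; uptake undetermined." Give them the full kit anyway, reporting percentage GFP-positive at each dose against bald particles, since a ratio to background would be meaningless. If all six coats are negative, repeat with and without ruxolitinib pretreatment. Record rescue as evidence of interferon-linked restriction, and otherwise leave the cause unresolved.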